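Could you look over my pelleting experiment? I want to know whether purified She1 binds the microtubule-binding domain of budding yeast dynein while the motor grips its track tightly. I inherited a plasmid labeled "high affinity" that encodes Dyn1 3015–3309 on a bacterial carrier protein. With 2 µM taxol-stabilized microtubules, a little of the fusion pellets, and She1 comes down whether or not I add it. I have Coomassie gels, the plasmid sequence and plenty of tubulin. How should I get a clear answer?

Replace the dynein construct first. Its conformation depends on the register, or alignment, of the stalk helices, which four residues can switch. Whatever the label says, a 3015–3309 fusion to seryl-tRNA synthetase (SRS), the usual carrier, behaves as the weak 89:82 register. Adding more may not help, because it can recruit less partner even at equal microtubule occupancy.

1. Graft the globular domain, Dyn1 3097–3220, onto SRS's own coiled coil. In the established mouse dynein–SRS vector, substitute an insert encoding 23 residues of SRS's outgoing helix, the domain, and 29 residues of its return helix, without flexible linkers. The SalI and HindIII sites and an N-terminal GFP are tolerated.

2. If you need to preserve stalk contacts, use 3019–3309 (85:82) with K3077C and A3250C instead. Form the disulfide and keep buffers non-reducing, since full strong binding requires it.

3. Express at 16 °C and purify at pH 8.0.

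4. Measure microtubule affinity with polymerized tubulin T in excess, fitting fraction bound = Bmax × T/(Kd + T). Expect about 1 µM for the graft and roughly ninefold weaker binding for your old fusion. That ratio is uncertain, so run both.

5. Stop She1 from pelleting independently. Remove tubulin's tails with fresh subtilisin at 1–2 mg/ml for 60–75 minutes at 37 °C, and confirm that She1 alone no longer binds. Dynein still will.

6. Titrate each fusion against fixed She1. Plot recruited She1 against microtubule-bound fusion, because equal inputs give unequal occupancy. Include a kinesin motor domain on the same scaffold to exclude binding to SRS. This readout comes from fluorescence microscopy, so validate it for pelleting.

7. Confirm any state preference with the whole motor domain, comparing no nucleotide against ATP plus vanadate, since the graft's conformation is only inferred from its affinity.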